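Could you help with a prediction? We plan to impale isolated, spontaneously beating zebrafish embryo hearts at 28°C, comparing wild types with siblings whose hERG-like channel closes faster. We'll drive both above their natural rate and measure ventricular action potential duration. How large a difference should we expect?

Possibly a smaller one than exists, because every heart is being acted on while you measure it. Such interventions can alter the very trait of interest, controls included. The stain SiR-actin, for instance, can deform the cells it outlines, probably by stabilising their filaments.

Your intervention is the stimulus. In human stem-cell clusters, pacing can conceal a duration difference, probably because beats begin before late-diastolic voltages separate. In fish this is only a suspicion, and it depends on the ventricle drifting between beats.

To check, record 1–2 minutes unstimulated and compare duration, voltage just before the upstroke, and upstroke velocity at overlapping cycle lengths. Then pace at the slowest rate that controls both groups, reporting capture, since fast driving can exclude hearts with long action potentials.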